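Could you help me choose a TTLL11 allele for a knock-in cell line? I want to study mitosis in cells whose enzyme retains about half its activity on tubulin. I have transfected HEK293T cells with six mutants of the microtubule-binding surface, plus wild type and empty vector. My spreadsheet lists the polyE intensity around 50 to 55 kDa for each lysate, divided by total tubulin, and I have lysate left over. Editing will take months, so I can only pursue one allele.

Remeasure before ordering editing reagents, because your spreadsheet could steer you to a nearly inactive allele. That size window includes an unidentified TTLL11 substrate lying between α- and β-tubulin, which remains modified when microtubule binding fails. Its signal depends on the transfected enzyme, so subtracting empty vector cannot remove it.

If it supplies a constant fraction f of the wild-type signal, true activity r reads as f + (1 − f)r. Were f one half, an allele with no activity on tubulin would look ideal. Published-style percentages would be guesswork here, as the evidence is qualitative, so estimate f from your own blot.

1. Rerun the lysates on a tubulin-separating gel within the linear range. Add an I594W transfection, which should lose tubulin signal but keep the middle band.
2. Identify α and β with subunit antibodies on the same membrane.
3. Measure polyE on β alone, excluding the middle band, and divide by total tubulin to get R.
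4. At comparable expression, choose the allele with (R_mutant − R_empty)/(R_wild-type − R_empty) nearest 0.5.
5. Confirm it with purified enzyme and microtubules before editing.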